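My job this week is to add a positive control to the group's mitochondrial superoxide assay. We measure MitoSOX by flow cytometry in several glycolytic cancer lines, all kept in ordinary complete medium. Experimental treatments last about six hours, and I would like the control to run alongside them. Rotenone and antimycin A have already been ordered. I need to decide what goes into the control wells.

I should deliver both inhibitors in medium that contains no glucose. Over several hours, glycolytic cells that still have their sugar may show almost no extra MitoSOX signal, and piling on more drug is unlikely to change that. Taking the sugar away does little without the drugs. Together, the two stresses can move the peak a long way.

So the wells get two warm PBS rinses, followed by glucose-free medium with 0.5 µM rotenone and 100 µM antimycin A for 4–6 hours. I'll see whether 1–10 µM antimycin suffices. Glutamine and cystine stay normal. I must also watch for glucose sneaking back in, which means using dialyzed serum and avoiding standard HBSS during the 30 minutes in 5 µM MitoSOX.

Because reports conflict, each line gets its own pilot, crossing drugs or vehicle with glucose or none. I'll exclude dead cells and settle on the earliest time that clearly moves the median. Any line rich in SLC7A11 may need an earlier harvest, since those can die quickly when starved.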